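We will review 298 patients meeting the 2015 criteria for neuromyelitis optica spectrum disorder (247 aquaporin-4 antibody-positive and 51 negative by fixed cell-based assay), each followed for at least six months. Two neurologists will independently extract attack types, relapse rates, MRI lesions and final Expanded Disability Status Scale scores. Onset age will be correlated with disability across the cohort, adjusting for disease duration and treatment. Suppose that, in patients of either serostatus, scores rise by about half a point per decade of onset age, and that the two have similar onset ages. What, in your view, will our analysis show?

A pooled analysis combines the trend within each patient group with any differences between groups. Mixing serostatuses could distort the age relationship if one group were both older at onset and more disabled, or if their slopes differed. Here, onset ages and slopes are similar, so any difference in overall disability would mainly add scatter. Adjusting for duration accounts for unequal time to accumulate disability. Your analysis should therefore show that later onset is associated with greater final disability, by about half a point per decade, or roughly 1.5 points between onset at 30 and at 60. With 298 patients, that trend should be clearly detectable.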